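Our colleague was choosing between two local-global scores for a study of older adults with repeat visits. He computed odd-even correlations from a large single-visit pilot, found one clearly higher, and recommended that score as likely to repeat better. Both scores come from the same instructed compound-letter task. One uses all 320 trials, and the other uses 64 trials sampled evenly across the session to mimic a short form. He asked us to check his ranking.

Rejecting his ranking because it rests on one visit would be a mistake. Within-session consistency can put scores in the wrong order when their error-free values differ in stability across days. That is a real concern when an instructed task competes with undirected matching.

Here both scores sample the same task over the same stretch of time. They share the underlying bias and whatever temporary states affected it, and they differ in trial noise. In retest ≈ stability × √(R₁ × R₂), where R is each session's reliability, stability is therefore common to both. The more reliable score should also retest better.

He can proceed as usual. Correct each odd-even correlation h with R = 2h/(1+h), bootstrap participants for an interval on the difference, and keep the full version if testing time allows. His ranking stands. The corrected value should still be labeled within-session reliability, since instructed-letter bias generally retests around 0.3-0.4 and extra trials cannot remove day-to-day change.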